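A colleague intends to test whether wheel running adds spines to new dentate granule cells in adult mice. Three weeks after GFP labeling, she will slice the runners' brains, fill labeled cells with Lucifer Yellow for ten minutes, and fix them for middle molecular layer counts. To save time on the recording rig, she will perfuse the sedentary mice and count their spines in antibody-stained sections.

Put the sedentary mice on the rig too. Filled cells of this age show only slightly over half the perfused density, and glowing fills can still fall short, so a real benefit of running could look like a loss.

My first bet would be identically filled groups, compared as runner density divided by sedentary density. Before mixing sources, she should count both groups both ways, matched for age and layer, to measure the gap and see whether the ratios agree. For now, she should book the extra recording days.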